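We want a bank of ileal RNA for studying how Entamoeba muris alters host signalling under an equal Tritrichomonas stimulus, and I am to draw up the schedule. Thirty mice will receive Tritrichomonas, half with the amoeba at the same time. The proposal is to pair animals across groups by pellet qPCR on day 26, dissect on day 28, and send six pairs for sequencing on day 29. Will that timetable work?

The whole calendar rests on declaring two animals equally exposed because they excrete equal amounts. Matching on what escapes from a reservoir can leave the reservoirs unequal, particularly if part of the population tends to stay put. Retention in mucus is probably the explanation for this protist, though that isn't established.

My pairs could therefore be biased in one direction, with the co-infected partner carrying less Tritrichomonas. Genes responding to a smaller stimulus would enter our bank labelled as targets of the amoeba, and sequencing would not reveal the labelling error.

Cecal burden can fall under co-infection while fecal copies don't, and tuft cell transcripts in the ileum go with the cecal figure. Pairing must therefore follow dissection. On day 28 I'll preserve ileum from all thirty mice and freeze about 150 mg of cecal contents from each. I'll reserve the next week for extraction and ribosomal DNA qPCR, and move the sequencing slot back. Neither shortcut would help, as ileal qPCR is too inconsistent and cecal succinate can remain high in weak responders. I'll then choose same-sex pairs with comparable cecal copies. If the ranges barely overlap, I'll report that these animals can't provide an equal-stimulus comparison.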